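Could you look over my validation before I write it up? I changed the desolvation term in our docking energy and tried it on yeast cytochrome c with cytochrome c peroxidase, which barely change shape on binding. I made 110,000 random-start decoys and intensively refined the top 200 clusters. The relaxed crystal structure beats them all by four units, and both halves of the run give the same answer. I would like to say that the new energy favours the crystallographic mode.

Hold that claim until you have searched harder for rivals. Your native began inside its funnel, whereas a competitor had to land within about 3–4 Å of its own by luck. Both halves can miss the same deep basin, and polishing clusters will not take you there.

Generate new poses with low-resolution, rigid-body replica exchange in RosettaScripts. Pick three temperatures, from mostly bound to mostly unbound, aiming for 25% swap acceptance, and loosely restrain the separation. Launch four randomly started runs of five million steps, attempting swaps and saving every 1,000. In two, cap the contact reward at −10.

Remove the hottest level and interchain scores above +10, then refine all remaining poses with your new energy. Compare their interface energies and RMSDs with 1,000 identical refinements of the same monomers in the crystal placement.

A clearly deeper wrong basin means failure. You can claim a provisional pass if replicas repeatedly bind and unbind, the runs populate the same regions, and the native remains clearly lowest. Anything else is inconclusive.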